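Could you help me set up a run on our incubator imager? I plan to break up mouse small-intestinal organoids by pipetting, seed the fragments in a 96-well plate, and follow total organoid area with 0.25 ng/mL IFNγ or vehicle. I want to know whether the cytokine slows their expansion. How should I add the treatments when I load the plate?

Load the plate with normal growth medium only, and start a timer at seeding. After at least 90 minutes, add IFNγ or vehicle, using the same interval for every well.

Although this dose is otherwise tolerated, it can stop fragments from establishing when given within five minutes of passaging. Your imager would then sum the area of fewer organoids, and the lower curve would look like slow expansion. Waiting avoids that loss in your system. You will miss the earliest cytokine effects, but your question is about growth, so keep IFNγ out of the first medium.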